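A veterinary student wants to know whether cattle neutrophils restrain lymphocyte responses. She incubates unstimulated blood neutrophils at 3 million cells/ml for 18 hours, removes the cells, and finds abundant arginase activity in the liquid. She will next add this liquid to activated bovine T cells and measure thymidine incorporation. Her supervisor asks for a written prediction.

**1. How does the liquid acquire its effect on T cells?**

In the human system, two processes run at different speeds. Neutrophils release a small, unidentified stimulatory factor within minutes, while their arginase needs about 48 to 72 hours of conditioning to remove enough arginine for suppression to dominate.

**2. What should she predict for her harvest?**

She should provisionally predict increased proliferation, even without an inhibitor, because 18 hours falls in the stimulatory period. Her enzyme assay reports capacity under optimized conditions. It does not show that arginine is gone, or that transferred enzyme will exhaust it before the T cells divide.

**3. How can she find out whether cattle follow this pattern?**

The human timings rest on limited evidence and may not transfer. She should harvest at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start, and measure the remaining arginine. After including inhibitor-only and arginine-free controls, she divides each count by that animal's activated medium control. The crossover lies where the uninhibited ratio falls below one.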